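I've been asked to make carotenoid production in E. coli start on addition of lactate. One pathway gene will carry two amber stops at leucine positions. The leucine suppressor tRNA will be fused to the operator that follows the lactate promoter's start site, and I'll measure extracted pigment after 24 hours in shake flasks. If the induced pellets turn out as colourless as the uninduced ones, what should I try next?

I could adjust feeding or drop a stop, but first there is an unstated step in this design. My means of control adds foreign sequence to the molecule being controlled, and I'm counting on the cell to tidy it away. Where activity depends on a correct end, that assumption can cost all of it, however well the gene is transcribed.

The molecule at risk is the suppressor, with the operator hanging from its 5′ end. Trusting RNase P would be a mistake here: the lactate operator extension can leave this tRNA nonfunctional, though why is unsettled. White pellets would send me tuning a pathway that simply lacks a full-length enzyme.

My next construct should therefore remove the extension. A natural tRNA leader might help, but it hasn't been tried in this setting, whereas a hammerhead ribozyme does rescue suppression. I'll place one behind the unmoved operator, with its 5′ arm complementary to the start of the tRNA and its cleavage site immediately before the tRNA's first base. There will be no linker, and a processable trailer and terminator will follow. I'll check both cassettes on an amber GFP reporter, plus and minus lactate, and return to pigment once I see inducible suppression.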